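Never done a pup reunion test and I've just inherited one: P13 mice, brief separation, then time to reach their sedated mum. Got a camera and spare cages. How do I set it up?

Evenly cover a clean cage's floor with 30 cc of the litter's own soiled bedding mixed into 100 cc of clean corncob. Without that familiar smell, pups may freeze even with mum there. Have the camera overhead and the floor evenly warmed to about 30°C. Sedate mum as your protocol specifies, keep her warm, watch her breathing and lay her at one end.

Hold each pup at 32 to 34°C for a fixed separation, say 15 minutes. Place it about 15 to 20 cm from her, facing sideways, and time to first nose contact, stopping at three minutes. Clean and dry the floor and renew the mixture between pups, and return them once she's fully awake.

Score blind, treat non-arrivals as censored and account for litter. Note eye opening and crawling speed, since both affect latency at P13. Pilot one litter first, adjusting the mix if pups freeze, and if you're extending an existing dataset, match its bedding, distance and timings.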